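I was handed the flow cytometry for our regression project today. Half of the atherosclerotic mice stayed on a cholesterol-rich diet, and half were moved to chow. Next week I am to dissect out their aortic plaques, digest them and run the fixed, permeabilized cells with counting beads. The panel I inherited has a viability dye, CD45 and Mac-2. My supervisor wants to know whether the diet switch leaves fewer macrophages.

An event lands in that gate only if the cell carries enough galectin-3, the Mac-2 antigen. Many plaque macrophages do not, and withdrawing cholesterol raises the share that do. My chow mice could therefore lose macrophages yet yield just as many gated events. Beads would not fix that.

So I need CD68 in the panel, and I will take my total from it. For each mouse, I will also divide double-positive events by all CD68-positive events and report that as phenotype. I cannot assume fractions from histology carry over to digests.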